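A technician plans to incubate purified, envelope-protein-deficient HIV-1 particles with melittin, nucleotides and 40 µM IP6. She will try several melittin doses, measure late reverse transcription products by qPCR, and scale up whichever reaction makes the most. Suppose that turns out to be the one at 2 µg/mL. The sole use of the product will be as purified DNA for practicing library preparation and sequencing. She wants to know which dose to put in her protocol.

**1. What is the usual way to pick the dose, and what is its weakness?**

One picks the dose that produces the most DNA. That can mislead when synthesis is meant to report capsid stability, because late products can form without added IP6 at less than about 2.5 µg/mL melittin. The assay then makes the cofactor seem less necessary than it is. For that purpose, one compares late DNA with and without IP6 and, if the gap is small, first tries 10 µg/mL melittin at 50 nM capsid protein.

**2. Does that weakness affect this technician?**

It does not. Her dose falls in the range concerned, but she will only purify and sequence the product. She is drawing no conclusion about the capsid or its cofactor needs, so DNA made independently of added IP6 serves her just as well.

**3. What should she put in the protocol?**

Yield measures exactly what she needs. After the routine check that a reaction without dNTPs gives little signal, which rules out counting plasmid as product, she should specify 2 µg/mL and scale up.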